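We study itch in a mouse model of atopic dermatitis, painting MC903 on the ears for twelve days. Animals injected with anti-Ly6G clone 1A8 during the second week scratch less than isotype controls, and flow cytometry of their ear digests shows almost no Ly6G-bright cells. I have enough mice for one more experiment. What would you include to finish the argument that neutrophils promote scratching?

Use that experiment to find out whether your antibody also removes eosinophils, which accumulate in MC903-treated skin. Eosinophils in type 2-inflamed lungs can express Ly6G and decline after 1A8. The evidence for skin is thinner, so check your own tissue.

1. Stain inflamed ears from mice without 1A8, and judge eosinophil Ly6G against a fluorescence-minus-one control.
2. Count both granulocytes per ear using CD11b, Siglec-F, Ly6C and scatter, backed by cytospins. Leave Ly6G out of the gates, since bound 1A8 hides it and a Ly6G-negative gate misses susceptible eosinophils.
3. Express each loss as 100 × (1 − treated count / isotype count). Your existing files may already allow this.
4. If eosinophils decline, include anti-CCR3 and its matched isotype. Confirm that it preserves neutrophils and at least matches the eosinophil loss caused by 1A8.

Your argument gains support if eosinophils are preserved, or if removing them leaves scratching unchanged. Should both antibodies reduce scratching, describe an effect of anti-Ly6G treatment until you can test it in eosinophil-deficient animals.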